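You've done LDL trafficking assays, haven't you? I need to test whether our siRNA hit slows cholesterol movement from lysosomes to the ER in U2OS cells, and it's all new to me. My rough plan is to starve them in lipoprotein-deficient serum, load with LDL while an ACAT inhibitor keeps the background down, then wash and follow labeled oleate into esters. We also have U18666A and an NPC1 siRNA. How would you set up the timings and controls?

I haven't done bench work myself, but I'd omit the ACAT inhibitor during loading, because cholesterol accumulates behind the block and esterifies in a burst after washout, masking transport delays.

Transfect, switch to 5% lipoprotein-deficient serum at 48 hours, and starve overnight. Add 50 µg/mL LDL for 0, 2, 4 and 6 hours, with 100 µM labeled oleate on BSA for each sample's final hour. Normalize to protein and subtract no-LDL values.

Run nontargeting siRNA, NPC1 siRNA, a second siRNA against your hit, and 1 µM U18666A added with LDL. Use the ACAT inhibitor only to define background.

Include 25-hydroxycholesterol at 2.5 µg/mL without LDL, since a normal response shows ACAT works. Check fluorescent LDL uptake too. Normal uptake with lysosomal filipin accumulation supports an export defect.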